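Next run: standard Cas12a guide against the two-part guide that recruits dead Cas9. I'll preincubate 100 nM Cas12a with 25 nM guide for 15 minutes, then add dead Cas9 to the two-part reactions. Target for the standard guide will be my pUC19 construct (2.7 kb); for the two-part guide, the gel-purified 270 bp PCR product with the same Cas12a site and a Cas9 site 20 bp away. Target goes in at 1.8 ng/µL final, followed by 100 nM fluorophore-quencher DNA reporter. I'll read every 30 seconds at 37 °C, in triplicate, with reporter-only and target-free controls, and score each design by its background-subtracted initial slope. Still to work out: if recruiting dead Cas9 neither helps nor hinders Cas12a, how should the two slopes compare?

Your two arms differ in target as well as guide, so the comparison depends on whether those targets supply equal amounts of activated Cas12a. They are matched by mass, but each molecule carries one site and activates one enzyme. At about 650 g/mol per base pair, 1.8 ng/µL is roughly 1 nM of the 2.7 kb plasmid and 10 nM of the 270 bp product. You have up to 25 nM loaded Cas12a, enough to engage either, so the enzyme supply shouldn't erase that tenfold gap. Background subtraction won't cancel it either, because the target-free wells contain neither DNA.

Topology also differs. Negative supercoiling favours R-loop formation, so the plasmid may activate sooner, while its extra DNA may slow the target search a little. With a well-matched site and a good PAM, I would expect these to affect mainly the lag. They would have to favour the plasmid tenfold to offset the copy number, which is unlikely once Cas12a has cut and relaxed it.

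The measured gap could be compressed if the faster reaction consumes much of the 100 nM reporter within your first few readings, or if only a small fraction of your complex is active. Fit only the early linear portion, ideally before about 10–20% of the reporter is cut.

If dead Cas9 is neutral, expect the two-part slope to be roughly ten times the standard slope, or somewhat less with that compression. It would look like a large benefit of recruitment while reflecting target concentration. Use the same 270 bp product for both guides at 0.18 ng/µL, about 1 nM, and include the two-part guide without dead Cas9 to separate recruitment from the effect of the fusion itself. With targets matched, a neutral design should give equal slopes.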